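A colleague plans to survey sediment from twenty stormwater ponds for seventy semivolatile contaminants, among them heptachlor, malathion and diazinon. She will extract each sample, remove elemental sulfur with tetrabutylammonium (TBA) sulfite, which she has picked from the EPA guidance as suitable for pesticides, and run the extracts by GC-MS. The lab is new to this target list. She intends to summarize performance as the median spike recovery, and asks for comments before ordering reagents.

A quick survey on this plan could report some contaminants at less than half their true concentration while showing a reassuring median. In solvent, TBA sulfite typically recovers about 85–90%, but its worst tenth of semivolatiles falls below about 50%. Coarse copper has much the same typical recovery, and the corresponding mark for its worst tenth is about 80%.

The guidance, Method 3660B, does caution that copper powder may affect some pesticides, but that alone should not decide her order. In clean solvent, activated and rinsed granules leave roughly 80–90% of all three pesticides she names after refrigerated overnight contact. I recommend that she try them first, using this entire procedure, since its critical parts haven't been identified.

She should buy 10–40 mesh copper with a purity of at least 99.9% and activate it in concentrated hydrochloric acid. It then gets three rinses apiece with ultrapure water, methanol and dichloromethane. Each extract receives about half a teaspoon at a time until the latest addition shows no discoloration. After overnight refrigeration, any further discoloration calls for more copper.

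She also needs a pilot, because these recoveries are known for isooctane standards at 1 ng/µL. They may not carry over to sulfur-rich pond extracts, trace levels or other flagged pesticides, and copper too loses over half of an occasional compound.

For the pilot, she should spike a sulfur-bearing pond extract at working levels, in triplicate and ahead of cleanup, and process an unspiked aliquot alongside. The difference between spiked and unspiked results, divided by the amount added, gives the recovery of each compound. Her calibration must allow for matrix enhancement, which can make a loss invisible. A treated blank will reveal the phthalate and adipate background that can accompany either cleanup. Finally, she must confirm at m/z 64 and 256 that the sulfur peak is gone.

If copper clears the sulfur and meets her recovery requirements, she should use it for all twenty ponds. Otherwise, she should run TBA sulfite on a fresh aliquot of the pilot extract and take the better of the two, giving the low recoveries weight alongside the median.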